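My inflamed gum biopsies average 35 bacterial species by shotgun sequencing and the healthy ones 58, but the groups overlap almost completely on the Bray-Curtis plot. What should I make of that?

My first suspicion is that the inflamed biopsies gave you fewer bacterial reads. Inflamed tissue is packed with human cells, so rare species can fall below detection. Bray-Curtis mostly reflects abundant species and would barely move.

I'd check in this order:

1. Plot richness against bacterial read count, coloured by group. If both groups follow one rising curve, depth is the likely explanation.
2. Subsample to equal bacterial depth and rerun the profiler. A gap that disappears gives you no evidence of species loss.
3. Inspect the species found mainly in healthy tissue. Healthy biopsies may carry little bacterial DNA, letting reagent contaminants such as Ralstonia inflate richness. Compare them with your blanks, and filter against T2T-CHM13 to reduce misclassified human reads.
4. Confirm both groups had identical host filtering, since stricter settings can remove many rare species calls. The effect may depend on your profiler, so see whether the gap holds under both default Bowtie2 and --very-sensitive-local with mates unpaired.
5. Run PERMANOVA on Bray-Curtis and presence/absence Jaccard distances, accounting for batch and any pairing within patients. A two-axis plot can hide real differences.

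If the gap survives and involves plausible oral species, you can reasonably report fewer rare species in inflamed tissue, with a similar dominant community if the Bray-Curtis test agrees. Include Shannon diversity, which is less sensitive to depth.

If equalising leaves only a few tens of thousands of bacterial reads, 16S on the same extracts is a cheaper way to settle it than deeper shotgun sequencing.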